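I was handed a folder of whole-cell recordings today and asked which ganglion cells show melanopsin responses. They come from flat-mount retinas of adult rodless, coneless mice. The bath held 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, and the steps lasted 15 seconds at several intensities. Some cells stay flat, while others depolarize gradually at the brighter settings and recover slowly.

Do I need anything beyond these three drugs? With working cones, I would want 1 μM ACET too. DNQX at this dose can leave some cone drive to OFF bipolar cells, probably through GluK1 receptors, so ganglion cells may hyperpolarize during light and burst afterward. Labs disagree on this, and population spiking can hide it, so anyone using normal retina should compare voltage before and after ACET.

These mice have no rods or cones, though. There is no light-dependent photoreceptor release for an unblocked receptor to pass along. I can analyze the folder as it stands without requesting new recordings.

For each step, I will take the lower voltage envelope during the last five seconds, subtract baseline and plot the difference against intensity. I will call a response melanopsin-driven if it depolarizes slowly, emerges around 12 log photons/cm²/s, grows in brighter light and takes many seconds to fade. Whether each cell makes the pigment or receives the signal through gap junctions is a separate question for staining and tracer coupling.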